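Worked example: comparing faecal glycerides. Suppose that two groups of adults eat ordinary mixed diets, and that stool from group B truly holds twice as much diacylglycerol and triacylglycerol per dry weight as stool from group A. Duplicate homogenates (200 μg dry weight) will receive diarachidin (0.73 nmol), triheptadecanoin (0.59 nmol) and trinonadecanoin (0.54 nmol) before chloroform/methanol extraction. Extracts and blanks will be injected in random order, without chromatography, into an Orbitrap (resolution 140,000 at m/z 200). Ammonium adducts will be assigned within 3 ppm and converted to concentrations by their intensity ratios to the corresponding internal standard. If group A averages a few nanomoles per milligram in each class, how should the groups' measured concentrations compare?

Direct infusion with class standards grew up largely on plasma, cells and tissue extracts. It assumes that a small aliquot is representative, that the lipids survive until extraction, and that standards and analytes respond alike, so each of those needs checking for stool.

Stool is less uniform than plasma, and a fatty food fragment could distort a 200 μg aliquot. With thorough homogenisation, this should mainly cause occasional disagreement between duplicates. Erasing the difference would require systematically sampling or recovering only half as much of B's lipid, which ordinary mixed diets give no reason to expect.

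Stability is less assured, because stool contains pancreatic and microbial lipases. These can convert triacylglycerol to diacylglycerol and onward, and standards cannot correct changes that precede their addition. Keep homogenates cold and extract promptly, without assuming that aqueous alcohol stops lipolysis. Similar fractional conversion in both groups would nevertheless preserve the ratio, since B starts with twice as much of both classes.

Ionisation also varies with matrix, chain length and unsaturation. The standards share the spray with the analytes, which largely cancels suppression. Their saturated chains may bias absolute concentrations, but similarly in both groups unless species profiles differ greatly. The amounts are well matched: at 3 nmol/mg, A supplies 0.6 nmol per class and B 1.2 nmol, against 0.54 to 0.73 nmol of each standard.

You should therefore measure about twice as much diacylglycerol and triacylglycerol per dry weight in group B, for example 6 against 3 nmol/mg, with the ratio more secure than the absolute values.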